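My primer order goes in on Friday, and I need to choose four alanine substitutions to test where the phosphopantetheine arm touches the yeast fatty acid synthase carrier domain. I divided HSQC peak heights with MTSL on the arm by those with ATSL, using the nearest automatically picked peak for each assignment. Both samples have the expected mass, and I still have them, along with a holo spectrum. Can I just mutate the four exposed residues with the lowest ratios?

Rebuild the ranking before you order. ATSL can trap this mobile arm in two persistent conformations of identical mass, splitting peaks at the very contacts you want. Your picker would take one component, raising the ratio about twofold and dropping a good candidate down the ranking. The precedent is a single protein, so look for paired peaks in your own overlay with holo.

Get new denominators from the MTSL tube itself, since reduction changes the label by only one hydrogen.

1. Complete the paramagnetic data, including amide proton R₂ with delays near 0, 8, 16 and 24 ms.
2. Add five equivalents of ascorbic acid from a 200 mM stock, never DTT or TCEP, and hold at 25 °C for two hours.
3. Verify the pH and that peak recovery has finished, then repeat the measurements. Accept the reference only if its peaks are single.
4. Rank residues by Γ₂ = R₂(paramagnetic) − R₂(reduced), listing bleached ones separately as transient approaches within roughly 10 Å.

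Favour exposed, strongly affected residues more than about 12 Å from the attachment serine, because closer ones can broaden without any preferred contact.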